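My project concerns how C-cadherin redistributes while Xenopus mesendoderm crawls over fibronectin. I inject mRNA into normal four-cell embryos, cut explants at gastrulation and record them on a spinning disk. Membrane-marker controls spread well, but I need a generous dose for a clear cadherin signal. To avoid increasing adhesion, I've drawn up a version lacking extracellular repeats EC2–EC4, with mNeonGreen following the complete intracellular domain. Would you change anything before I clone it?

Yes, let mNeonGreen replace the intracellular domain, sparing only the few charged residues beside the membrane. Keep your EC2–EC4 deletion. As drawn, the protein resembles a dominant negative: its plentiful tails could soak up catenins and disrupt the movement you want to watch. With both regions gone, it should ride passively alongside the embryo's own C-cadherin.

This extrapolates from limited work in fish neurons. Before trusting the pattern, confirm that strongly fluorescent cells crawl like uninjected ones and that the fusion colocalizes and co-precipitates with intact C-cadherin.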